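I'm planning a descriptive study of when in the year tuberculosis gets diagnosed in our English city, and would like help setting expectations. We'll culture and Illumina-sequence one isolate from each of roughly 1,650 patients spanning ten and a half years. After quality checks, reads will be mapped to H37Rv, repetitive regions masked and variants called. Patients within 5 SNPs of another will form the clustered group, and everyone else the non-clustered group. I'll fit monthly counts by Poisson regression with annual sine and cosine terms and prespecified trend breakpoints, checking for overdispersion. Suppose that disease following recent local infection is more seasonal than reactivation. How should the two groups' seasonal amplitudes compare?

My first thought is whether the 5 SNP cut-off could manufacture a difference. It will miss some real links and include some old ones, but M. tuberculosis accumulates only roughly half a SNP per genome per year, so most recently linked pairs should fall inside it. To create seasonality, the errors would have to depend on the month of diagnosis, and I see no reason they would. They should mostly blur the contrast, as will source patients who reactivated but count as clustered.

I also wonder about patients near either end of the study, whose partners may go unsampled. That can bend the long-term trends, but it acts over years, so with ten annual cycles and trend terms, little should leak into the sine and cosine.

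Then there is precision. If roughly 600 patients cluster, I estimate standard errors on relative amplitude of about six percentage points for them and four for the rest, so a modest gap could be missed.

I would expect the clustered group to show the larger amplitude relative to its own mean, with a smaller gap than truly separates recent infection from reactivation. The non-clustered group need not be flat. I would compare them directly using group-by-sine and group-by-cosine interactions.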